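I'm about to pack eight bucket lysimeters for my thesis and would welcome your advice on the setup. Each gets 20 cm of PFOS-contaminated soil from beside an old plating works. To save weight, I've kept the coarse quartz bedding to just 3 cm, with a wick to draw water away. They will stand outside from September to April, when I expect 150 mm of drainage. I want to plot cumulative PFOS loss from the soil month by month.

Leachate reaches your sampler only after crossing drained bedding, whose air-water interfaces take up PFOS. Every centimetre postpones breakthrough by around 65 mm of drainage, so even yours needs about 200 mm, more than your whole season.

Aim for under 15 mm by dropping the sand and laying the soil on fine stainless mesh over a perforated plate. The estimate is rough and this design untried, so confirm that PFOS keeps pace with bromide through the unsaturated base and wick. In April, extract those parts with their water and include them in your mass balance.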